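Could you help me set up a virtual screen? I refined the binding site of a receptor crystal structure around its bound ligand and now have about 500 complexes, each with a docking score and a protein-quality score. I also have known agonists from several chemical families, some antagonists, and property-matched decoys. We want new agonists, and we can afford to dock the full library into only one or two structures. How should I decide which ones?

Benchmark models with different binding patterns against the crystal. Do not filter on ligand RMSD or required contacts, because screening uses the empty pocket. A pocket shaped by a flipped pose, or one missing a canonical contact, can screen best, while a near-native model can lose to the crystal.

1. Normalize both scores so that they run in the same direction, add them with equal weights, and keep about 25 complexes. The top scorer is often not the best screener.

2. Encode these and the crystal as interaction fingerprints. Give each pocket residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond interactions, separating charge signs and donors from acceptors.

3. Cluster hierarchically by Jaccard distance, 1 − (shared interactions / interactions in either complex). Cut at 0.6, then adjust from the dendrogram to get a handful of clusters.

4. Take the best-scoring member of every cluster, including singletons and flipped poses. This step matters most. If affordable, test all members of small clusters.

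5. Set aside some agonists. Dock the rest, the decoys, and the antagonists into each representative and the crystal, keeping the best of three runs.

6. Evaluate agonists against decoys, and separately against antagonists. Find the area A under true-positive rate plotted against the square root of false-positive rate. Report 100 × (A − 1/3)/(2/3), where zero is random.

7. Calculate each family's enrichment at 1%, 5%, and 10% as the fraction of that family recovered divided by the fraction of the library selected. Refinement favors the bound ligand's family, so check whether one family explains any gain.

8. Choose models covering the chemistry you want, and confirm them on the reserved agonists. Keep the crystal if it wins.

The evidence is retrospective and limited to a few class A GPCRs. Unusual poses deserve testing, but some barely beat random, and only your benchmark can tell which are useful.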